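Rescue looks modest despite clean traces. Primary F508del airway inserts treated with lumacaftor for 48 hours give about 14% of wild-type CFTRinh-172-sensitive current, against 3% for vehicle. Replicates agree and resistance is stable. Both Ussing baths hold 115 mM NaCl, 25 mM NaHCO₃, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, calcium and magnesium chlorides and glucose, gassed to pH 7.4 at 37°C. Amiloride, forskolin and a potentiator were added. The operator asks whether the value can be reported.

The recording solution can make rescue look artificially small when it lacks phosphate, or when apical sodium has been replaced so that phosphate cannot help. Corrected F508del current then drops while wild-type current is maintained, lowering the percentage.

Here, both baths contain about 3.6 mM phosphate and abundant sodium. That explanation does not apply, and the ordinary reading is right. Lumacaftor is a partial corrector, and modest rescue is expected.

1. Apply the usual acceptance criteria for resistance, baseline stability and completeness of inhibitor block.
2. For each insert, subtract the current remaining after CFTRinh-172 from the plateau just before it.
3. Calculate 100 × I(corrected)/I(wild-type), and do the same for vehicle.
4. Report 14% beside the 3% vehicle value, giving the variation, the numbers of donors and inserts, the stimulation conditions and the bath composition.

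There is no reason to reformulate the buffer, repeat the recordings or adjust the value upward. If the result falls below the laboratory's established range for that donor, make the routine checks of drug stock, dosing and culture differentiation.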